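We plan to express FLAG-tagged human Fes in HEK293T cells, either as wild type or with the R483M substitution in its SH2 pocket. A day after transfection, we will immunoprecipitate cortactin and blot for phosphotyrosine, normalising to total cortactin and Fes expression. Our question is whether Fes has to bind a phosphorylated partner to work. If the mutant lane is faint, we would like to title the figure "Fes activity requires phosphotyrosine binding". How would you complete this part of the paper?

The usual approach is to remove the pocket arginine and blame any lost activity on lost binding, but that assumes the mutation changes nothing else. The Fes SH2 domain also activates the kinase through direct contact. In the isolated domain, R483M shifts the amide NMR signals of G463 and E469 on that contact surface, even without ligand. Whether those shifts reflect a weaker contact or a harmless response to removing a charge is unsettled, and your blot cannot separate the two.

First, purify ¹⁵N-labelled wild-type and R483M SH2 domains. Record ¹H-¹⁵N HSQC spectra without ligand, matching buffer, pH, temperature and concentration. Compare the peaks residue by residue, and map the differences onto the SH2-kinase interface in the active structure. This shows where the mutation is felt, though not what it costs in activity.

Next, purify wild-type and R483M kinase, along with an interface mutant such as E469K/E472K. That double mutant has strongly reduced activity while its isolated SH2 domain binds phosphopeptide normally, so it shows what a contact defect looks like. Match activation-loop phosphorylation across the preparations, since unequal phosphorylation could itself change the rates.

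Then measure initial rates with equal amounts of each enzyme on a short, unprimed peptide. Run each with and without a separate SH2-binding phosphopeptide that cannot be a substrate. The comparison without ligand matters most, because wild type then has nothing to bind either.

If R483M matches wild type without ligand and falls behind only when ligand is added, lost binding is a well-supported explanation. If it is already slower without ligand, that points to a binding-independent defect. In that case, the first thing to try is another pocket substitution, put through the same tests.

For now, title the figure for what the blot measures, and let the ligand-free rates decide whether you make the stronger claim.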